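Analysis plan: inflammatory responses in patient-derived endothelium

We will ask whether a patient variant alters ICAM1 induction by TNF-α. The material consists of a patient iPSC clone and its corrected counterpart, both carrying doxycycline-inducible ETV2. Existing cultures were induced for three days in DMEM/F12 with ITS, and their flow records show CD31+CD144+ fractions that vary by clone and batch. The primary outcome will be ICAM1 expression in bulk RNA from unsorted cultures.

Induce both clones in plain DMEM/F12 with only 1 µg/mL doxycycline for three days, starting from nearly confluent monolayers seeded at 100,000–300,000 cells/cm². ITS supplies insulin, which can reduce endothelial purity, and unequal proportions of unconverted cells could masquerade as a genotype effect in bulk RNA. Cell loss is expected and will be made up by expansion before TNF-α treatment. Because the benefit is inconsistent across laboratories, first compare each clone with and without ITS by flow cytometry. Compare genotypes only once purity is similarly high.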